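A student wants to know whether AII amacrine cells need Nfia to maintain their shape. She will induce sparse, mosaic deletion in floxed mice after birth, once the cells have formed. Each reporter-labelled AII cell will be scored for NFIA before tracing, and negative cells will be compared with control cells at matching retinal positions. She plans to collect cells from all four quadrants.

A cell's own NFIA staining shows whether it has lost the protein, wherever it lies.

**When does the sampled region mislead?** It misleads when survivors are assumed to be knockouts. Rx-cre can clear NFIA from large nasal areas while AII cells elsewhere retain it.

**Does that danger apply here?** No. She scores every cell before tracing, so protein-positive cells never enter her knockout group.

**Should she restrict collection to nasal retina?** There is no need. She should trace cells from all four quadrants, matching positions as planned.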